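When a measurement recognizes only one state of its target, it can tell the wrong story about where that target is. Plant cells attach sugars to phenolic compounds, hiding them from an assay for the free compound. An export protein can drain this hidden store while the free compound inside rises, so export looks like import. Independent cell lines repeat the error, because all share the assay's blind spot.

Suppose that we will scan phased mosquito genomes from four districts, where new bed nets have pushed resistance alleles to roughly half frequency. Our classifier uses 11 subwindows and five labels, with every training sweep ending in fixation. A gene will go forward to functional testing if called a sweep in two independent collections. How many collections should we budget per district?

Every collection will pass through the same narrow detector, so replication will preserve its omissions. Fixed sweeps are our free compound, and partial sweeps our hidden store. Even centered partial hard sweeps can be labeled mostly linked and only occasionally soft, probably because they resemble the regions beside fixed ones. Collections could therefore agree in rejecting the right gene. A chemist can sum the forms, but summing sweep and linked calls would admit true neighbors. Findings vary among labs, so check before budgeting.

1. Add partial hard, partial soft and their two linked classes, simulating about 2,000 examples per class under each district's inferred history.
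2. Draw partial sweeps' final frequencies uniformly from 0.20 to 0.99.
3. Compare five-class and nine-class models on held-out simulations, looking for recovery of most partial hard sweeps with little loss elsewhere.
4. Set the number of collections from the better model's detection rate near frequency 0.5.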